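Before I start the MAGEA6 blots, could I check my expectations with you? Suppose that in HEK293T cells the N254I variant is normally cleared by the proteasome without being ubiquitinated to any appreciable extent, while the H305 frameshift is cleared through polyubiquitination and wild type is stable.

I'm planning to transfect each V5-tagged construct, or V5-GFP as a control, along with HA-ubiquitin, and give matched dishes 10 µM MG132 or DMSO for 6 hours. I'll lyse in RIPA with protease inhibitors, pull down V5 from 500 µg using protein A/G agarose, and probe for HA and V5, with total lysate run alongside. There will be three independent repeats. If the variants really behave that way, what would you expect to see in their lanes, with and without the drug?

The V5 blot tells you whether the proteasome clears each protein, and the HA blot of the pulldown tells you whether it carries ubiquitin. Both variants depend on the proteasome, so both should accumulate over six hours of MG132. Only the frameshift passes through a polyubiquitinated intermediate, so only it should pile up with chains attached.

I did wonder whether the extra HA-ubiquitin could force chains onto N254I. But substrate choice is made by E3 ligases, and cells already contain plenty of ubiquitin. The tagged version mostly joins that pool and labels chains that would form anyway. To mislead you, it would have to turn a protein that ligases largely ignore into a good substrate, and there's no reason to expect that here. Wild type and GFP get the same HA-ubiquitin and drug, so their lanes will show you the background.

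In the total lysates, MG132 should strengthen the overall HA smear for every construct, confirming that the drug worked. Wild type and GFP should give strong V5 bands that barely change, with little HA signal in their pulldowns.

For the H305 frameshift, expect a weak V5 band with DMSO and a stronger one with MG132. Its pulldown should show a faint HA smear at most with DMSO, then a pronounced high-molecular-weight smear with the drug, perhaps with a V5 ladder on long exposure.

For N254I, expect a weak V5 band with DMSO that also strengthens clearly with MG132, at its normal size. Its HA signal should stay near the control background in both conditions, even though you recover more protein after treatment. So MG132 rescues both variants, but only the frameshift gains a strong ubiquitin smear.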